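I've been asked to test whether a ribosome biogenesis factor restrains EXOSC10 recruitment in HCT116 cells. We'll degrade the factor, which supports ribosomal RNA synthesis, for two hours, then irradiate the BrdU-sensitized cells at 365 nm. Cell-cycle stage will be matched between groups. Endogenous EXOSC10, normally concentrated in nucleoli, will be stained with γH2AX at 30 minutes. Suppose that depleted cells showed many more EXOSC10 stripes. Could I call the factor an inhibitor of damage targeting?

A cell-cycle shift is the first thing a referee would suggest, but we're matching stages. I'm more bothered that the manipulation might change where the protein waits before any damage occurs. A full storage compartment draws the eye from faint structures and probably keeps molecules from reaching them. Anything that empties it could improve detection without touching the targeting machinery.

Inhibiting ribosomal RNA synthesis moves EXOSC10 out of nucleoli, and losing this factor might well do that. My controls would then be undercounted while the depleted cells were easy to score. I'd be mistaking a change in availability for the removal of a specific brake, so that result alone wouldn't justify the claim.

Both groups need equivalent release before I compare them. The HeLa recipe is a one-hour pretreatment with 40 nM actinomycin D, which turns otherwise obscure EXOSC10 stripes into prominent ones. In HCT116 I'll have to find the lowest effective dose myself. It must stay selective for RNA polymerase I, since inhibiting polymerase II impairs recruitment and could make the groups agree merely by suppressing both.

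I'll first check unirradiated cells for similar nucleoplasmic EXOSC10, continuing nucleoplasmic ethynyl uridine incorporation and background γH2AX. Then I'll irradiate both groups with and without the drug. If unequal release explains the difference, the pretreated controls should catch up with the depleted cells.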